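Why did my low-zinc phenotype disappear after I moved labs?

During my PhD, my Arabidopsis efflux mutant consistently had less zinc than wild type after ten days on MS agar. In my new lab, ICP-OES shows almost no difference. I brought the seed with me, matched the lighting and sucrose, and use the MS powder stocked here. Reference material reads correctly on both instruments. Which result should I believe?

Make standard MS from individual salts, then add citrate as its own treatment. Some powders contain this chelator although the standard recipe has none, and 50 µM is substantial beside 100 µM iron and 30 µM zinc. It can reduce seedling iron and open a zinc gap between genotypes, so both your results could be right. Running the media through ICP will not reveal it.

Check your supplements for citrate, then divide one batch into portions with 0, 50 and 100 µM citrate, each at pH 5.7. Pour plates from both labs' powders too, and ask the suppliers for full compositions, including stabilisers. Grow both genotypes on all five media and collect at least three replicates of roughly 200 seedlings on day 10.

Divide mutant by wild-type content for each metal, and test for a genotype-by-citrate interaction. If adding the old powder's citrate concentration brings the gap back, report a conditional phenotype and specify the medium. This explanation rests on little evidence, and how many brands contain citrate is unknown, so let those plates decide.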